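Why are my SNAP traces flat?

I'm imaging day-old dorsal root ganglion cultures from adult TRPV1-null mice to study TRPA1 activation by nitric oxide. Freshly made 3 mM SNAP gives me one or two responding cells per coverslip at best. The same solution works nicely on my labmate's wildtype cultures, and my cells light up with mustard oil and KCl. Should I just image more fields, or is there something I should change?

SNAP normally produces a fast calcium rise through TRPV1 and a slower one through TRPA1. The slow one appears to need longer-term support from TRPV1, so a null mouse can lose both. A large dose of mustard oil can still work in those cells. More fields may therefore give you only more background.

Start with your labmate's cultures. Record five minutes of SNAP, put the threshold at the first dip after the background peak in the fold-change histogram, and divide onsets near one minute. Give separate coverslips 1 µM BCTC or 100 µM AP-18, beginning three minutes early. If slow responses withstand the TRPV1 blocker but vanish with AP-18, your nulls probably have impaired TRPA1.

Next, give some nulls 100 µM forskolin with 50 µM m-3M3FBS for ten minutes and look for partial recovery over untreated cells. Treated double knockouts should remain unresponsive to SNAP while responding to ATP.

Do verify this yourself, scoring amplitude alongside frequency. There is little evidence, the mechanism is untested, and other labs' findings are mixed. Lidocaine and hemin, for instance, still activate plenty of TRPV1-null neurons.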